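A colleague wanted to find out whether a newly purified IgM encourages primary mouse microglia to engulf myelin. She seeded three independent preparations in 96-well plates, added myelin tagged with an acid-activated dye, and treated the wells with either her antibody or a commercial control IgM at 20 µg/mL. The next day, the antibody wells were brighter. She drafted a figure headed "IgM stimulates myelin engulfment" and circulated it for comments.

The heading goes beyond the data. Her antibody may have raised engulfment, or the commercial IgM may have lowered it. Writing T for test, C for control and V for vehicle, her comparison is T/C = (T/V)/(C/V). A control that removed a third of basal uptake would make an inert antibody score 1.5. Primary microglia deserve particular care, as they can show weaker stimulation and stronger suppression than BV-2 cells.

The essential repair is to include cells with myelin and vehicle on every plate, and to judge stimulation against them.

For the repeat, she should remove preservatives, match buffers and supply complement with 0.5% non-heat-inactivated serum. Spare wells should carry both IgMs at 80 as well as 20 µg/mL. She should image every two hours for 24 hours, expecting any separation to begin around two to four hours, and take the background-subtracted area under each curve.

Each of at least three preparations then supplies T/V, C/V and T/C. All three belong in the report, with confidence intervals calculated from log ratios. Each antibody's vehicle-normalized dose slope should also be tested against zero. Her heading stands only if the T/V interval lies above 1, and she may add "specifically" if T/C also clears that bar. T/C alone proves no stimulation, while C/V reveals whether suppression accounts for it.

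A real enhancement should shrink under Fc blockade and vanish with unrelated membrane cargo. Cytochalasin D cannot settle the matter, because it eliminates basal engulfment too. Lysate CNPase provides independent confirmation, but needs both controls, since C/V can differ between readouts and incubation times.

Her control may yet prove harmless. Suppression is known from a single product in a single laboratory, without an established mechanism. She should measure it herself and try a second nonbinding IgM if C differs from V.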